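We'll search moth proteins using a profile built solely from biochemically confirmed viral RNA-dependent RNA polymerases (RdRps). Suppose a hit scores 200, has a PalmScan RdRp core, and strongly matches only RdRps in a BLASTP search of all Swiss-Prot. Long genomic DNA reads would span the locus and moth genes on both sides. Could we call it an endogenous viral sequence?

Misassembly would be the first objection, but individual reads spanning both flanks answer it.

Inferring origin from a profile also depends on what went into it, since stray training sequences teach it to recognise their own kin. Pfam's PF05919 and PF00680 have included reverse transcriptase relatives, which is why mixed versions must be split into two profiles, and hits kept only when the RdRp one scores higher.

Every member of your alignment is a confirmed RdRp, so there is no second group to separate. Swiss-Prot contains reverse transcriptases, so your search already makes that comparison, and the core and BLASTP matches supply two further kinds of support. With those results, you could report an endogenous viral RdRp sequence.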